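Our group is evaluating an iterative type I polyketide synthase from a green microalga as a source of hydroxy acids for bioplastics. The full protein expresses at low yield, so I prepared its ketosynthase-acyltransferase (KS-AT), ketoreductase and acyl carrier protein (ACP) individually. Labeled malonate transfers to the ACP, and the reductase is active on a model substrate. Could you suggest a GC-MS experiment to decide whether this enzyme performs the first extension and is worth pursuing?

Order *E. coli* holo-ACP and give it a place beside the algal carrier in your first run. Malonate transfer does not show that a detached ACP can work with the KS, so a blank could make you discard a good enzyme. A type II carrier, which normally operates alone, may give product when recloning and optimization would not. Whether this extends to algae is uncertain, and the paired assay is your check.

Confirm loading of both carriers and acetyl priming of the KS. Use 100 µM of either holo-ACP with 5 µM of each enzyme, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH at pH 7.5. Allow three hours at room temperature, then hydrolyze in 0.35 M KOH for 20 minutes at 65 °C. Acidify, extract, dry and silylate to detect 3-hydroxybutyrate against a standard.

A peak with either carrier that disappears with a catalytically dead KS demonstrates one extension. Should both fail, check reduction of each acetoacetyl-ACP and spend some of your scarce full-length protein, because the KS fragment may be the problem.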